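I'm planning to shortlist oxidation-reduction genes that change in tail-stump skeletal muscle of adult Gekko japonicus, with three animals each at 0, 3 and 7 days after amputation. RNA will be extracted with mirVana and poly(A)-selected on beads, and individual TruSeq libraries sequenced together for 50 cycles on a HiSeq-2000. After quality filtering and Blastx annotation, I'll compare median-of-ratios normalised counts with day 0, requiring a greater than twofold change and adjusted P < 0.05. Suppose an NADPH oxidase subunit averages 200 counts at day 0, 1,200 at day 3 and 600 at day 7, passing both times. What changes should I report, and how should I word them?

Report a sixfold increase at day 3 and a threefold increase at day 7, and put the gene on your shortlist. You could write: "Transcript abundance of this NADPH oxidase subunit in tail-stump muscle was approximately sixfold higher at day 3 and threefold higher at day 7 than at day 0 (log2 fold changes of about 2.6 and 1.6; adjusted P < 0.05 for each; three animals per time point)."

Could library preparation or short reads have created this difference? Biases from transcript length, GC content and poly(A) selection apply to the same transcript in every sample, so they largely cancel in the ratio. Your libraries are sequenced together, normalisation handles depth and composition, and 200 counts is well above the level where counting noise could mimic such changes. Fifty bases is adequate for counting transcripts.

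Describe day 3 as the highest level among the times sampled. Calling the subsequent halving significant would require a direct comparison of days 3 and 7, since both your tests are against day 0.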